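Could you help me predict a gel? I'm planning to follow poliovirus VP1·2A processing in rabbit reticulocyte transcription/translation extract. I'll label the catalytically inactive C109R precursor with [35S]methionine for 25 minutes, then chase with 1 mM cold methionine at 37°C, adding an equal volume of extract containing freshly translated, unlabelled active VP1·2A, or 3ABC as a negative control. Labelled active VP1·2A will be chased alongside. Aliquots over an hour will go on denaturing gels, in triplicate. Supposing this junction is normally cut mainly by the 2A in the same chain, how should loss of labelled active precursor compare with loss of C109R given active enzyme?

Cleavage within one chain is first order and needs no encounter with another molecule. C109R can be cut only by a separate enzyme, which translation extract supplies at low concentration, halved again on mixing.

If the gel misled despite a clean 3ABC control, the likeliest hidden cause would be that the arginine substitution made C109R a poor substrate, exaggerating the difference. The control would not reveal this. However, the junction sequence is intact, and such an effect would only widen the predicted gap. It matters more for proving the mechanism, for which a dilution series of active precursor would help.

Alternatively, much of the active precursor could be cut during labelling, leaving a misfolded remainder that appears stable. This would require processing to be nearly complete by the start of the chase. Chains are made throughout the pulse, so recently finished ones should remain unless cleavage is extremely fast, and strong product bands at time zero would show what had happened.

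The labelled active precursor should therefore disappear substantially faster, with VP1 and 2A already visible at time zero and accumulating thereafter. C109R given active enzyme should decline slowly, perhaps barely within the hour, and should remain essentially intact with 3ABC.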